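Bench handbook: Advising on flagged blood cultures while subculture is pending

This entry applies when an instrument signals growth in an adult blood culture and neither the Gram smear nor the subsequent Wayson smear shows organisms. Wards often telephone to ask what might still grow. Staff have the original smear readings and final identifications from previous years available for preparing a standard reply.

1. Do not quote the general isolate ranking, because differences in visibility can overturn it.
2. Tally each group as seen on initial Gram (G), Wayson only (W), or neither (M), because each stain misses groups unequally.
3. Calculate W/(W+M) and M/(G+W+M) to show which groups Wayson rescues and which escape twice.
4. Base replies on each group's share of all M, since those isolates match the caller's case.
5. Until then, advise that roughly half of any growth may be yeast, mainly Candida albicans. Confirm this locally, because supporting evidence is limited.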